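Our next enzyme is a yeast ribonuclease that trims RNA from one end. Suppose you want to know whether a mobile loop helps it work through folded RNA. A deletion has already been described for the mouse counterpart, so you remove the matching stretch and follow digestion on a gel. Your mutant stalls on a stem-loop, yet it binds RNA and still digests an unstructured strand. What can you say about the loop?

Map both cut points onto an RNA-bound structure and mark the residues touching RNA. A borrowed deletion can owe its whole effect to one such hinge residue, whose loss may spare both binding and digestion of easy substrates.

Now delete only the disordered interior, separately restore just the suspect residue to your original deletion, and change that residue to alanine in the intact enzyme. Compare the amounts giving equal stem-loop digestion across a thousandfold titration. Two active deletions and an impaired point mutant implicate the hinge. If hinge-sparing deletions fold but remain impaired, the body probably contributes.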